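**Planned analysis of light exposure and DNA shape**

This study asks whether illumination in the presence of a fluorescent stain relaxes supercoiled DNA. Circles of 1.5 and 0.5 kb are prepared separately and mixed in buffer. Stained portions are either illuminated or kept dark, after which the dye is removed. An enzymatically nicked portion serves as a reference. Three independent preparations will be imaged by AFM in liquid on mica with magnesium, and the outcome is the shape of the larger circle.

We will interpret increased openness as relaxation. The opposite reading becomes a concern when small rings are catenated right-handedly and few plectonemes survive adsorption. In that setting, linking promotes positive writhe that can bunch a nicked ring, while negative supercoiling counteracts it. Our circles are merely mixed and do not thread one another, so that source of folding is absent.

A scorer blind to treatment will classify every large circle and count its self-crossings, recording unreadable molecules and chance overlaps separately. Scans will use 0.5–1 nm pixels, and traced lengths must agree with expectation to about 7%. For each preparation, we will subtract the illuminated mean crossing count from the dark mean, then report the average difference with its confidence interval. A shift toward the nicked reference will support relaxation.

Magnesium deposition removes most crossings even from intact circles, so no individual ring will be declared nicked from its outline. If the dark and nicked controls are poorly separated, we will repeat all groups with Ni²⁺ to preserve more writhe.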